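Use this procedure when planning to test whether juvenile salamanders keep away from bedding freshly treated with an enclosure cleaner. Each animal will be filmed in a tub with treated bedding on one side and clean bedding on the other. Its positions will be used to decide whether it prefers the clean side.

1. Film for 24 hours, using infrared in darkness. Juvenile common toads on sand look indifferent for the first hour to pesticides they avoid over a day, so a short null covers only its window.

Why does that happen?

The cause is unsettled. Slow exploration and time of day are both possibilities.

2. Score every 15 or 60 minutes to save work. Toad means barely change, though borderline significance can be lost.
3. Compare each animal's early and full-day occupancy, since salamanders may differ. Keep the full day unless a pilot shows similar avoidance in both.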